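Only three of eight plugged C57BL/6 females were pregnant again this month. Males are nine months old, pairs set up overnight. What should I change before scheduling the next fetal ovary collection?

I would replace the males with proven studs aged three to six months. Nine-month-old males can still be fertile, but they are the easiest thing to improve. First check your records: failures clustered under particular males point to those males, while scattered failures suggest the females or husbandry. C57BL/6 plugs often fail to yield pregnancies, so three of eight once could be chance, but a repeat deserves action.

House studs singly for a week or two, and rest them for two or three days after each plug. Use females aged eight to sixteen weeks, give them soiled male bedding three days beforehand, and add those with a swollen, pink, moist vaginal opening to the male's cage in late afternoon. Check plugs early next morning.

Afterwards, keep females with familiar companions and away from unfamiliar males, which can block implantation. Minimize cage changes and vibration, and check for light leaks at night.

Weigh each female on the plug day and again at E7.5 to E10.5. A gain of about 2 g or more suggests pregnancy, letting you confirm before committing to a collection. Plan on half of plugs succeeding until the rate recovers. If young studs do no better, stain apparently empty uteri for implantation sites or inspect them for resorptions, and involve your facility vet. Ordering timed-pregnant females can cover an urgent collection.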